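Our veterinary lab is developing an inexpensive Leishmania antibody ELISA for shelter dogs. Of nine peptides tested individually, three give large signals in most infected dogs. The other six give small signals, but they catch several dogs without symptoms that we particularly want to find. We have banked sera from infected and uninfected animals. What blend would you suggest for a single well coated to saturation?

Make your first blend from the three strong peptides, at a third of the coating total apiece. The dogs you most want are the likeliest to be lost. A blended well tends to read below a dog's best individual well even with ample antigen, probably because scattered copies of an epitope allow only one-armed binding. Large signals have room to fall, while small ones slip under the cutoff.

Assay the blend alongside all nine individual peptides, keeping sera, conjugate and substrate constant. Include the symptom-free dogs, correct each serum for its peptide-free background, and let the uninfected dogs define each blend's cutoff. Not every lab sees losses with small blends, so let this comparison decide.

Calculate blended signal divided by best individual signal, separately for strong and weak responders. The cutoff divided by that typical fraction estimates the individual signal a dog needs to remain detectable.

Keep an extra peptide only if it raises total detections at unchanged specificity. Validate on new dogs against separate wells and the best single peptide. Faint responders may still require separate wells.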